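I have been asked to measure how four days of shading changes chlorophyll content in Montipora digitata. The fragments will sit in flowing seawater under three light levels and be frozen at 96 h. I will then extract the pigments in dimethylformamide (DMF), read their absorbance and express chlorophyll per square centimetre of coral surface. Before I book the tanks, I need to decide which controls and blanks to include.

DMF and this species together make me pause. Living adult fragments of one clone, and possibly others, eject their mesenterial filaments when DMF is in their water, even though survival, tissue cover, colour and photosynthetic efficiency look normal over 96 h. If I were using it to carry a chemical into the tanks, I would try to dose without it, or else keep it low and score ejection against a seawater control.

But where does the DMF enter my procedure? It comes after the freezer. No living coral touches it, so it cannot provoke a response during the shading. A tank dosed with DMF would control for an exposure that none of my fragments receives.

That leaves ordinary spectrophotometry. I need to extract every sample cold and dark for the same time, record the extract volume, correct for turbidity at 750 nm and use chlorophyll equations suited to DMF. Any absorbance from the solvent itself is removed by blanking.

I will book tanks for the three light levels, with full light as the control, and use a reagent blank from the same bottle of DMF.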